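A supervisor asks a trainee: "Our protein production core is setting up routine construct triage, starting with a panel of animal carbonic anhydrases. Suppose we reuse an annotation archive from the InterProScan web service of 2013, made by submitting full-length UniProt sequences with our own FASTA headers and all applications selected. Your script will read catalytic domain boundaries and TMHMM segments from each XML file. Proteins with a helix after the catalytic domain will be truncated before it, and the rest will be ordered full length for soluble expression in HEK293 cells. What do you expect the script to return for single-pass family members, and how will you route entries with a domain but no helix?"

The single-pass members, such as CA IX, XII and XIV, have an extracellular catalytic domain followed by a membrane helix and a short tail. TMHMM should find those helices easily, so if it ran, my script should return a domain and a downstream segment. It may also call a signal peptide a helix, but that lies before the domain and won't trigger truncation. The submissions were full length, so the anchors weren't missing from the input.

But did TMHMM run on these sequences? InterProScan saves computation by looking up precalculated matches for sequences it already knows. It recognizes them by checksum, so our own FASTA headers wouldn't have made UniProt sequences look new. A novel sequence would go through the selected applications, whereas ours probably received stored results. As I recall, the stored matches of that period covered the member database signatures but omitted TMHMM and SignalP. I'm not sure of that for every version in use in 2013, but selecting all applications doesn't establish that all were executed.

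If my recollection holds, the script will return good catalytic boundaries and no helix even for CA IX, without raising an error. Its result would look just like that of cytosolic CA II. We would then order it with its anchor intact, and the protein would stay in the HEK293 membranes. Even a completed TMHMM run wouldn't reliably flag GPI-anchored members such as CA IV, which also need their C-terminal signal removed.

So I expect the single-pass members may well come back with a domain and no helix, and I'll treat every such entry as having unknown topology. I'll keep the archived domain boundaries but run fresh transmembrane and GPI-anchor predictions on the panel, checking that CA IX, XII and XIV show their helices. Anchored proteins will be truncated, and only those negative in the new run will be ordered full length.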